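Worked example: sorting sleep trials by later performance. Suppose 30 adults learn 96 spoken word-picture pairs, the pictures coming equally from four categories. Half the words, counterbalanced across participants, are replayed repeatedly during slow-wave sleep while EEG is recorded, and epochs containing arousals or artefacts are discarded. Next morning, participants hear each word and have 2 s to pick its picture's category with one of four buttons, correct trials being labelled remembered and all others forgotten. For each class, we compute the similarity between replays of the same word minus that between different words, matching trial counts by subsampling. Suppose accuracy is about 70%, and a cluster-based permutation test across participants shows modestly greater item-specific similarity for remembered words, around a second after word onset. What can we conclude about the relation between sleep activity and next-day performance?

Subtracting different-word similarity from same-word similarity removes the response common to all sounds and leaves the pattern that recurs for a particular cue. Sorting by the morning test then asks whether that pattern is more consistent for words later answered correctly.

A four-choice test does admit lucky guesses. On a simple know-or-guess model, 70% accuracy means that roughly 60% of items are known, 10% are guessed correctly and 30% are missed, so about one remembered trial in seven is a guess. Those trials should resemble forgotten ones, shrinking the contrast slightly, and they cannot plausibly create it. Recalling only the category still requires memory of the pairing, since the word was linked to that category through its picture.

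We can therefore conclude that words whose picture category is correctly reported the next day evoke modestly more consistent item-specific activity during slow-wave sleep, at around a second after onset. This is an association between the response to replay and later memory, and it fits the idea that cues reactivate what was learned.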